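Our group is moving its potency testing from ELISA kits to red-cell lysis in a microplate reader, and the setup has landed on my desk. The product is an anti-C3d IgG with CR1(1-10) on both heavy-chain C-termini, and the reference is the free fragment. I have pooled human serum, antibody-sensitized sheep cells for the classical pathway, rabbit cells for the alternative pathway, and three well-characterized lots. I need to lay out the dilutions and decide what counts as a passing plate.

My first thought was to center every fusion curve at half the monomer's IC50, since there are two CR1 units. That should suit the sheep cells. On rabbit cells, though, I should expect the midpoint at about a sixth to a twelfth of the monomer's, and a narrow series could miss the low-dose plateau.

Changing the readout leaves the biology in place. Alternative-pathway convertases still sit on clustered C3b, where one bound CR1 probably helps its partner bind nearby. The C4b-based classical convertase shows no comparable benefit. That explanation is inferred, but lysis and ELISA should rank constructs similarly.

Here is my plan.

1. I'll express doses as moles of intact protein and put fusion and monomer on one plate, with identical treatment of serum dilution.
2. I'll extend the series until both plateaus show, going lower for the fusion on rabbit cells.
3. I'll calculate R = IC50(monomer) / IC50(fusion) for each cell type, with R/2 as the gain per unit.
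4. I'll provisionally accept 4-15 on rabbit cells and 1-3 on sheep cells. These windows are only judgments, since the expected gain comes from one protein family and says nothing about our lot variation.
5. I'll run the verified lots on independent days, then reset each window to mean log R plus or minus three standard deviations.
6. I'll interpret the pair. A rabbit-cell R of 1-3 sends me looking for clipping, however good the sheep cells look. Two low ratios suggest inactivation or overestimated concentration. An excessive ratio means checking reference integrity, concentration and aggregation.

I also want the parent antibody, which should not inhibit, plus a single-CR1 fusion and an untargeted bivalent Fc fusion to separate valency from targeting. C3d binding needs its own assay. If we change the linker or serum species, I'll measure the ratios again.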